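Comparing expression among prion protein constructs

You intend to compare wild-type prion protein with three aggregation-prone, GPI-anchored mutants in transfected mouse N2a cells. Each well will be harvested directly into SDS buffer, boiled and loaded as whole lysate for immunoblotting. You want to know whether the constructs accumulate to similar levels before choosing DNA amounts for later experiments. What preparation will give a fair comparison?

Ordinary SDS preparation is suitable. Some mutants of this kind mislead when lysate is partitioned in Triton X-114, where a substantial minority remains aqueous although the mutants carry anchors. Testing anchorage then calls for 3 M guanidine hydrochloride, removal of most of it by phase separation, and digestion with phospholipase PIPLC. Your samples go onto the gel whole, so no partition divides the protein. Adding guanidine would only cause trouble, since it precipitates with SDS.

1. Plate equal numbers of cells and transfect equal amounts of DNA. Include an empty-vector well to show the endogenous prion protein signal, and prepare independent replicate transfections.

2. Harvest every well at the same interval after transfection. Rinse with cold phosphate-buffered saline and add equal volumes of buffer containing 2% SDS, leaving out dye and reducing agent for now.

3. Scrape up all the material, boil for five minutes and shear the DNA until the lysate pipettes easily.

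4. Measure total protein with an SDS-compatible method such as the BCA assay. Equalize the concentrations, add loading buffer with reducing agent and heat again.

5. Load equal amounts, together with a dilution series of one sample to establish the linear range of detection.

6. Transfer the gel and record a total-protein stain. Probe with an antibody whose epitope is intact in every construct.

7. Measure the full set of glycoform bands in each lane, since the mutants may be glycosylated differently from wild type. Look for signal near the wells as well, so that any slowly migrating material is not overlooked.

8. Normalize to total protein and subtract the empty-vector signal. Check that transfection efficiency is comparable across constructs.

Use these whole-lysate values to choose your DNA amounts, and leave guanidine out of the preparation.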